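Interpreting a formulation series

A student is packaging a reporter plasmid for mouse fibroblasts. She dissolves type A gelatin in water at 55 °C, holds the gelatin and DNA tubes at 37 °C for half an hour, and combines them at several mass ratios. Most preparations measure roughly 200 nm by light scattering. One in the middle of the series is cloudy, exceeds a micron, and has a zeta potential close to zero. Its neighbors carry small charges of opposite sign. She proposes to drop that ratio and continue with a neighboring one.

Her proposal is sound. Oversized gelatin and DNA particles can result from adding plasmid while the gelatin is still near 55 °C, which can double their diameter and widen their distribution. A series made that way should be remade with cooled solutions before a ratio is chosen. Here, however, both tubes had spent half an hour at 37 °C. The higher temperature served only to dissolve the gelatin, so there is no mixing fault to correct.

The ordinary explanation from colloid chemistry applies. At one ratio, the positive charge on the gelatin balances the negative charge on the DNA. With little repulsion between them, the particles stick together, which accounts for both the cloudiness and the large diameter. The reversal of charge across the series supports this reading.

She should take whichever measured neighbor comes closest to 150–200 nm with a polydispersity index near 0.2, confirm it in a fresh batch, and proceed. She should use that exact ratio, since an untested intermediate could fall within the region of aggregation.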